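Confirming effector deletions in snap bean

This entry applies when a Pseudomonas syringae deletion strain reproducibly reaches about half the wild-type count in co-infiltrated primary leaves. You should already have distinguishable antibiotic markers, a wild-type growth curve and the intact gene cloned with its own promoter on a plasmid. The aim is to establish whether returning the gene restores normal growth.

1. Reserve plants through the late, symptomatic plateau, and make that the primary endpoint. Rescue can trail the defect by a week or more, so stopping early risks rejecting a good construct.

2. Infiltrate at 5 × 10⁴ CFU/ml, pairing wild type 1:1 with the mutant, complemented mutant and empty-vector mutant separately. The last reveals vector effects.

3. Harvest every pairing on days 4, 7 and 14, adjusted to your growth curve. These dates rest on few effectors, and rescue can be judged only while the mutant remains defective.

4. Collect at least three replicates in each of three experiments, because noise easily hides twofold differences. Patch colonies onto selective plates to measure plasmid retention.

5. Compute CI = output test/wild-type ratio ÷ input ratio, which corrects for uneven mixing. Analyze log CI.

6. Compare the complemented CI with the mutant's, then with 1. Exceeding the mutant shows rescue, and also being indistinguishable from 1 suggests it is complete. Give confidence intervals, since imprecision can mimic completeness.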